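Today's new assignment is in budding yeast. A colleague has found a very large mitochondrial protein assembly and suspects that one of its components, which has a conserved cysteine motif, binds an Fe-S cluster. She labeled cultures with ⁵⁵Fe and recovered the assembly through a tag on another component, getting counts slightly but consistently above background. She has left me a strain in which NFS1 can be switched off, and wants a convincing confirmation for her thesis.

The standard move would be to shut off NFS1 and look for lost counts, but that also turns on the yeast iron regulon and fills mitochondria with iron. Aggregates could ride along with such a large particle, pushing counts up even as a true cluster vanishes. Her slim signal leaves no room for that.

I would rather put the cysteine-motif component under a repressible promoter, along with any other component that might ligate a cluster. Then I will label repressed and unrepressed cultures side by side, including a strain with her tag on an unrelated matrix protein. Total ⁵⁵Fe per milligram of extract has to stay level, or the comparison is void. If it does, I will calculate bead counts per milligram loaded and look for a decline toward the unrelated protein. Westerns will tell me whether the rest of the assembly survived. That would support specific iron binding without settling cluster type.

I am extrapolating from limited, mixed mammalian evidence, and Nfs1 depletion often works for small soluble yeast proteins. A pilot counting extract and control beads after shutoff will show whether her strain is usable.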